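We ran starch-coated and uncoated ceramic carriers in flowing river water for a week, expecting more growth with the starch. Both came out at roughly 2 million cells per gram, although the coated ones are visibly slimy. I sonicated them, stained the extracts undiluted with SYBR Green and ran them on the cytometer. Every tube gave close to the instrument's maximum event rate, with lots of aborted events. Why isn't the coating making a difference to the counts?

Your cytometer is almost certainly saturated, so both counts reflect its ceiling and could be hiding a large difference.

Run 1:10, 1:100 and 1:1,000 dilutions in 0.1 micron filtered water or buffer, staining after dilution. Aim for under about 1,000 events per second, trigger on green fluorescence, and trust only dilutions whose corrected counts agree. Include an extract of unused coated carriers, since starch and ceramic debris can add events.

If the counts still match, the slime may be holding cells on the carriers or in clumps, so check under a microscope and pool repeated rounds of sonication. ATP measured directly on the carriers is a good cross-check, because the slime could also just be swollen starch.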